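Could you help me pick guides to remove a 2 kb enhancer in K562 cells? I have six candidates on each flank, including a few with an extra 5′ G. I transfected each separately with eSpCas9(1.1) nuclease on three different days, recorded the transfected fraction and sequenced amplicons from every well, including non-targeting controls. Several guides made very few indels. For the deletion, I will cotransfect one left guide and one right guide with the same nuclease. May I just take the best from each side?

Yes, take the best from each side and confirm that they produce the deletion together.

Pairing the winners of a nuclease screen is misleading when the pair will be used with a D10A nickase. Each guide then has to support only a nick, and one that makes double-strand breaks poorly may still be an excellent partner. Your deletion, however, uses the nuclease you screened with. Each guide must make its own double-strand break, so your indel data are the right basis for a shortlist.

First, score every well as (indel fraction − non-targeting background) / transfected fraction, using the background for the corresponding amplicon. Average the replicates and rank each flank separately, treating differences within the replicate variation as ties.

Second, keep the top two guides on each side, favoring fewer predicted off-targets where scores are tied. Drop those that made few indels. A guide with an extra G stays or goes on its measured activity.

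Third, transfect the four resulting combinations with eSpCas9(1.1) in three independent replicates. Keep total DNA constant, include a non-targeting control and record the transfected fraction again. This check is worthwhile because two efficient cuts can also be repaired separately or invert the fragment between them.

Fourth, detect the deletion with primers outside both cuts, and sequence the junction. To compare combinations, use digital PCR for the junction against a reference locus. Ordinary PCR favors the short deletion product, so band brightness will exaggerate your success.

Finally, isolate clones from the best reproducible combination. Test each for both the deletion junction and loss of an amplicon inside the enhancer. K562 cells carry more than two copies of many loci, and a junction alone does not show that every copy is gone.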